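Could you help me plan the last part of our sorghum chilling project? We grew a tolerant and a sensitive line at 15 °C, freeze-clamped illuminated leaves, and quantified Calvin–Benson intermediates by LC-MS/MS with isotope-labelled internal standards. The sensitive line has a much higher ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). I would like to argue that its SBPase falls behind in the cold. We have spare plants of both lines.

Use the spare plants to measure how much of their SBP takes up ¹³C. In maize and cassava, half or more of the SBP signal can stay unlabelled, pointing to an inactive pool or an indistinguishable compound. Your internal standards would expose neither. Sorghum may or may not behave this way, and your lines could differ.

1. Give both lines humidified air with ambient-level ¹³CO₂, at 15 °C and growth light.
2. Freeze-clamp unshaded leaves at intervals from ten seconds to an hour, and collect unlabelled controls.
3. Quantify all isotopologues of SBP, S7P and neighbouring intermediates, correcting for natural abundance.
4. If SBP plateaus with its neighbours, typically at 75–80% enrichment or more, keep your totals.
5. If it stays low, estimate each active fraction as f ≈ 1 − m₀, where m₀ is the fraction still wholly unlabelled. Report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio. This assumes that only the active pool labels, and that it turns over completely.

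A difference that persists suggests a shifted enzyme balance. To claim that SBPase limits assimilation, you would need to alter its activity.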